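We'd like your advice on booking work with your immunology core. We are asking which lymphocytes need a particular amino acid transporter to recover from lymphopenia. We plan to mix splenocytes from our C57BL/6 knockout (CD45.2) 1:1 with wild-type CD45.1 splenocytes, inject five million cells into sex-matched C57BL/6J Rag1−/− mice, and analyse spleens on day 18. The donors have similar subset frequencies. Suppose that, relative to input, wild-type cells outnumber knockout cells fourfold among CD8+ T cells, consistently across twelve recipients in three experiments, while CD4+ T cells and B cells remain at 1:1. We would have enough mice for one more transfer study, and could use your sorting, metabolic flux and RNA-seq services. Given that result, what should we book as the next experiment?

A fourfold difference across twelve recipients and three experiments is unlikely to be chance. Normalising to input accounts for unequal mixing, and similar donor subsets make a head start less likely. Both populations also share each host, so variation between recipients cannot readily explain it.

Could the knockout cells have been damaged during preparation, or rejected? Either should usually affect CD4 cells and B cells too, and those stayed level. Something probably does distinguish the two CD8 populations.

Now look at where those populations came from. One donor lacks the transporter, but the other belongs to a separately bred congenic line, carrying CD45.1, linked DNA from another strain and whatever variants its colony has accumulated. Every repeat has reproduced that whole package.

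It is tempting to let the unchanged CD4 and B cells clear the background as well. However, CD8 cells expanding in an empty host have their own sensitivities to cytokines and self-recognition, so a background variant could affect them selectively, just as a transporter could. The other lineages cannot control for that.

Would metabolic flux or RNA sequencing settle it? Cells that expand faster will probably differ in metabolism and transcription whatever the cause. You could spend your last mice obtaining a persuasive mechanism for a strain difference.

Book one more transfer with flow cytometry on day 18, dividing the recipients between two arms. Give one the original mixture, and the other CD45.2 wild-type littermates' cells from your knockout colony, mixed with the same CD45.1 competitors. Hold off on flux and sequencing. If littermate CD8 cells stay near parity while knockout cells lose, the defect tracks with the knockout allele, whereas equal losses point to background. I think a transporter requirement is somewhat more likely, given the size of the effect, but I am very sure this comparison is the best use of your remaining mice.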